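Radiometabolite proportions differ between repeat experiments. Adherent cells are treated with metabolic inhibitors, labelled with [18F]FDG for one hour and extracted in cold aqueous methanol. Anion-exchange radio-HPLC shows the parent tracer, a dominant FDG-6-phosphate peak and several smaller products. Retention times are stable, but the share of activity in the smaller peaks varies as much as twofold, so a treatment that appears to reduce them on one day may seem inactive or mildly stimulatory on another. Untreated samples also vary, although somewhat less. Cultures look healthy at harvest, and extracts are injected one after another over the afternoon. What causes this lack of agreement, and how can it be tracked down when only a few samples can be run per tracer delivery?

The likeliest cause is measuring small peaks with too few counts. Fluorine-18 halves every 110 minutes, so late injections are increasingly sensitive to noise and baseline placement, which decay correction cannot repair. Check the raw counts: 100 counts carry at least 10% uncertainty. Use fixed integration windows and background subtraction, and load more activity or gamma-count collected fractions.

Next, extracts may change while queuing, because aqueous methanol does not always stop enzymes and some products are labile. Quench quickly, remove the precipitate and freeze aliquots until injection. Real biological variation comes third, and calls for fixed confluence, feeding time and labelling glucose.

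First plot existing results against injection time. Then spend one delivery on a single pooled untreated extract. Inject it twice early, once late after normal storage, and once late from a frozen aliquot. Disagreement between the early pair indicates measurement error. A shift only in the normally stored sample indicates instability, while deterioration in both late samples suggests low counts or carryover, which a blank will distinguish.

If all four agree, compare separately extracted wells next, then culture days. For treatment experiments, test one inhibitor against its own vehicle per delivery, alternating the injection order.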